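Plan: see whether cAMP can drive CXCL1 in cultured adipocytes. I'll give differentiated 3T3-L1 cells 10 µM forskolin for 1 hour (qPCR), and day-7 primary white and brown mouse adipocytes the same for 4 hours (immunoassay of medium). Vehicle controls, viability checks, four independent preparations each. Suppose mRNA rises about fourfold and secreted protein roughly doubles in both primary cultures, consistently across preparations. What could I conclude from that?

Forskolin activates adenylyl cyclase directly, so I wonder whether it produces a larger or longer cAMP signal than a receptor would. It may, but my question is whether cAMP can drive CXCL1, and bypassing receptors is a reasonable way to ask that. The objection would matter only if I claimed that normal adrenergic stimulation does the same.

What else do the additions do? The solvent, medium change and handling can all nudge a stress-responsive chemokine, but the vehicle wells share them, and the viability checks argue against leakage from dying cells. Forskolin itself also inhibits glucose transporters independently of cAMP. To explain my result, that would have to induce CXCL1 fourfold within an hour and double secretion in two other cultures. Partial transport inhibition in glucose-rich medium seems much less likely to do so than the strong cAMP rise expected at 10 µM.

Forskolin will also trigger lipolysis, and the released fatty acids could contribute to inflammatory signalling. That route still lies downstream of cAMP, so it affects the mechanism without changing the answer.

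I could conclude that forskolin raises Cxcl1 mRNA in 3T3-L1 adipocytes and increases CXCL1 secretion from primary white and brown adipocyte cultures, which is good evidence that raising cAMP is sufficient to drive CXCL1 in these systems. Fourfold mRNA and twofold protein are compatible, given the different cells, times and readouts. Whether the effect is direct, requires PKA or follows physiological receptor stimulation remains a separate question.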